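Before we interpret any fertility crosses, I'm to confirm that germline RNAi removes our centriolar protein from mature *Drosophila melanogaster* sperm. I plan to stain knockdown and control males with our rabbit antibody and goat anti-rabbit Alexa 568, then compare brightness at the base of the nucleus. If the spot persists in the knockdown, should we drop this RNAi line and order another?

Brightness at that spot comes from all the secondary bound there, whether or not a primary holds it. Most goat and donkey IgG conjugates label the centriolar region of mature fly sperm on their own, so a successful knockdown could keep its spot and look like a failure.

Why would they stick there? Possibly some feature common to mammalian IgGs binds near the centriole, or perhaps it depends on the preparation, such as dye load or aggregation. My choice doesn't depend on which is right, since chicken IgY and alpaca VHH secondaries avoid the background either way.

I'll stain both genotypes with an IgY anti-rabbit, adding secondary-only and antibody-free slides imaged at the same settings. I'll read these on mature sperm, because spermatocytes and early spermatids can look clean despite the artifact. Matched nonimmune IgG will provide a separate check on the primary. The new secondary's sensitivity here isn't established, so control males must show signal before its loss means anything. We'll keep the RNAi line and judge it on the new stain.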